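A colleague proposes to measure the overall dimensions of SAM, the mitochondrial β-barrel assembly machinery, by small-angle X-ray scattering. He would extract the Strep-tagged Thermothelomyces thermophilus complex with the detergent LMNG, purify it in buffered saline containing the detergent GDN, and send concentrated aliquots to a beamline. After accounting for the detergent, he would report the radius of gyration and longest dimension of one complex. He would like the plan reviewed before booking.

What stands out is the plain saline. In ordinary detergent preparations, T. thermophilus SAM forms artificial dimers. Scattering sums over every particle in the beam and weights larger ones more heavily, so pairs would inflate both dimensions. Early addition of 200 mM arginine shifts this complex toward single copies, and it is the main revision needed.

Work at 4 °C, and check buffer pH after the arginine has dissolved.

1. Suspend membranes at about 10 mg/mL protein in 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 10% glycerol, protease inhibitors and 200 mM arginine. Extract for 1.5 hours with 2% LMNG. Using 2% GDN for 17.5 hours also works.
2. Clarify the extract and bind it to Strep-Tactin resin. Wash with 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 1 mM EDTA, 0.02% GDN and 200 mM arginine.
3. Release the protein with 2.5 mM desthiobiotin in that same wash solution.
4. Run size exclusion in 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN, with arginine now optional. Save running buffer for the scattering blank, and concentrate the protein to about 5–6 mg/mL.
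5. Confirm all subunits in the concentrate by SDS-PAGE. Because the treatment only enriches single copies, estimate the remaining dimer by blue-native PAGE, which sorts intact complexes by size. If pairs have returned after the column, try carrying arginine all the way through, and match the blank accordingly.

"What is the arginine actually doing?" the colleague might ask. "Would a different explanation change your advice?"

It might loosen the contacts between complexes directly, but altered ionic strength or pH could also account for the shift. The advice stands in each case, since the recipe works for this complex in these detergents. Put arginine in from extraction through elution, and send the fractions richest in intact single complexes.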